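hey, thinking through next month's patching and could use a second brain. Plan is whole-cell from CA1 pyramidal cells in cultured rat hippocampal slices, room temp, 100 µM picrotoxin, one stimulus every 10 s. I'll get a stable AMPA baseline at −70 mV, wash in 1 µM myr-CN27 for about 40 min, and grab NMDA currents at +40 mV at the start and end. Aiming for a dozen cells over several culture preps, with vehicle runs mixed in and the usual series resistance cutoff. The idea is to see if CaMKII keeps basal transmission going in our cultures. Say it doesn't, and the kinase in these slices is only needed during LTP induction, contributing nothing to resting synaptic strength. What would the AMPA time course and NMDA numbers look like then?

From the neuron's side, the first event is disinhibition. Cultured slices have abundant recurrent connections, so picrotoxin can permit bursts that contaminate EPSCs or induce plasticity. To mimic a drug effect, that activity would have to keep potentiating the recorded synapses in vehicle. This is unlikely in a cell clamped at −70 mV, where magnesium largely blocks NMDA receptors. Bursting would also be obvious in the traces, and raised divalents or a cut between CA3 and CA1 usually controls it.

Next comes break-in and a spell at +40 mV with stimulation, which resembles an LTP pairing protocol. However, a handful of stimuli at 0.1 Hz, with little driving force for calcium entry, is a weak induction. Any potentiation would precede the drug and appear during the baseline. Under the stated assumption, a CaMKII inhibitor could not reverse it afterwards anyway.

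The cell then spends about 40 minutes at rest, receiving one stimulus every 10 seconds while the pipette dialyses it. It loses the capacity for LTP well before it loses basal transmission. Some rundown is possible, particularly of NMDA currents, but it is usually modest at room temperature and would be shared by the vehicle cells. Meanwhile, the peptide enters and inhibits a kinase that, by assumption, has no job to do under these conditions.

The expected AMPA time course is therefore flat, staying near 100% of baseline and overlapping vehicle, with perhaps 10 to 20% drift in either group as a rough allowance. NMDA currents, measured late enough to exclude the AMPA component, should also end near their starting values, leaving the AMPA/NMDA ratio unchanged relative to vehicle. A progressive, drug-specific AMPA decline with preserved NMDA currents would argue against the induction-only idea. If the result is flat, showing that the same peptide batch blocks LTP would confirm that it was active.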